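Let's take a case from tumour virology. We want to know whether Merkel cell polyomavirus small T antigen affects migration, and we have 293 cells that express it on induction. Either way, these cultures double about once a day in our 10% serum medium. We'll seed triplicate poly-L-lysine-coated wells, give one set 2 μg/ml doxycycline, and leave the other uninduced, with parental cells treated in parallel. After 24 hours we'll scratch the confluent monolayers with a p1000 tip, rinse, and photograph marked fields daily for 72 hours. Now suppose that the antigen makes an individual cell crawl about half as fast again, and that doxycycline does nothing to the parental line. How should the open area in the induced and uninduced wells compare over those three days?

If this experiment misled you despite a clean parental control, the likeliest culprit would be cell division, since photographs of open area can't distinguish crawling from growth. Small T could create a false difference by speeding proliferation, but that would need a clear growth advantage, and your cultures double daily either way.

Shared growth could instead hide a real difference. Three days allows up to three doublings, and crowding will push both edges inward. To erase the effect, though, growth would have to close the gap almost regardless of motility. A p1000 scratch is roughly a millimetre wide, and new cells still have to spread and move into it, so faster crawling should still advance the edge sooner. I'd expect some dilution of the effect, with a few useful time points before closure.

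The other unseen step is the rinse, because 293 sheets lift easily and small T could loosen their attachment. Poly-L-lysine makes serious loss unlikely, and your marked fields would show it.

You should therefore see less open area in the induced wells, with the difference emerging by 24 hours and probably clearest around 48 hours. As a rough estimate, they will close 20 to 50 percent faster, so when uninduced wells have 50 percent of their starting gap left, induced wells might have 25 to 40 percent. The curves may converge by 72 hours if both approach closure. The parental wells should match each other, and you can reasonably attribute the faster closure to migration.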